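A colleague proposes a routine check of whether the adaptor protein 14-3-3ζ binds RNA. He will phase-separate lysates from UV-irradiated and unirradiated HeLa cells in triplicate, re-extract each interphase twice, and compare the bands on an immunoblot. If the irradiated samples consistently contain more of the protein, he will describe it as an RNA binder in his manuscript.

This comparison cannot support that description. Some proteins increase with UV without carrying detectable RNA, even after re-extraction. He should purify the complexes by lithium chloride precipitation, mixing slowly, then incubate equal aliquots with and without RNase and blot them beside input and unirradiated material. Removing RNA returns a slowed binder to its normal mass, so nucleolin's band should strengthen while β-tubulin's does not. If 14-3-3ζ clearly strengthens, only after UV, he can claim binding. Failing that, he should call it unproven and pursue an independent in-cell assay.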